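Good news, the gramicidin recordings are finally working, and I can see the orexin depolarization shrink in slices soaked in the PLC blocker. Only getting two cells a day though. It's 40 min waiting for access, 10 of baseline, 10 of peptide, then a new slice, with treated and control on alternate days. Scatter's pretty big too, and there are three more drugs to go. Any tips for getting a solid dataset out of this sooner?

The biggest saving is probably to screen the drugs in whole-cell, keeping gramicidin to confirm the key result. Orexin responses often survive whole-cell recording with ATP and GTP in the pipette, so try a few controls, applying peptide at a fixed time within ten minutes of break-in.

If the response washes out, shorten the perforation wait. Use fresh gramicidin, minimize the clean tip fill, and start once access is stable at around 50 to 80 MΩ, which is adequate for slow voltage changes with little injected current. Amphotericin B usually perforates faster if you don't need native chloride. Either way, preincubate the next slice while recording.

To reduce scatter, run control and treated slices from the same animal on the same day, in random order, since alternating days mixes animal variation into your drug effect. Start every cell at the same potential, add TTX to remove network input, and measure over a fixed window.

Test the remaining drugs against one shared, interleaved vehicle group, which needs four groups instead of six, and set the sample size from your current scatter. It's also worth trying two brief orexin applications in control cells. If the second response matches the first after washout, each cell can be its own control for the fast-acting blockers.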